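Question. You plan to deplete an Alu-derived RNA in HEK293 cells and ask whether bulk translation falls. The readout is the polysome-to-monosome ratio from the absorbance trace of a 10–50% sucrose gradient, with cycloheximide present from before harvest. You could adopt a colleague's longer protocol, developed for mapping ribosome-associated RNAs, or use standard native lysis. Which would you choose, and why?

Model answer. Ribosome run-off during harvest is the obvious worry, but cycloheximide already limits it.

Less obviously, complexes must endure lysis and a long separation, which can shed their loosely attached members. The gene regulator YAP1, for instance, washes off chromatin during cell fractionation while histones stay put. An Alu-derived RNA can likewise leave ribosomes and appear free, and keeping it there can take about 2% formaldehyde for 10 minutes at room temperature, followed by sonication.

That loss misleads only when the loose component's position is being measured. Here the measurement is absorbance, which comes overwhelmingly from the ribosomes themselves. Any effect of depletion on ribosome loading has already occurred in the living cell. The small RNA may well detach afterwards, but that won't turn a polysome into a monosome. I would use standard native lysis for both depleted and control cells.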